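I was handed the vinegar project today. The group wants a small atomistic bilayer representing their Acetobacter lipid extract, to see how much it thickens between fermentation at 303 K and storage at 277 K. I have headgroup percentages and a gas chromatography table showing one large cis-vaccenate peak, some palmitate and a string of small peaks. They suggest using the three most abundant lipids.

A quick build from those three could exaggerate cold thickening, because the minor chains I would discard help keep the tails disordered. I can compensate by swapping vaccenoyl (18:1 Δ11) for oleoyl (18:1 Δ9), since a kink nearer mid-chain hinders packing more.

I also need to total every saturated peak and preserve that fraction, even if one lipid must carry two kinked chains. Palmitoyl at every sn-1 position would force 50%.

Experience with this swap is mixed, so I will compare thickness and order with a full-composition run at storage, intermediate and fermentation temperatures.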